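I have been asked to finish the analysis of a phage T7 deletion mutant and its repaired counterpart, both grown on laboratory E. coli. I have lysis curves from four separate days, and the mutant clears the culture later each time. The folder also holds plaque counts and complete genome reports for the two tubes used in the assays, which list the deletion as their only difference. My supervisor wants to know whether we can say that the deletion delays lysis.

Normally I would compare the curves and credit the deletion, which goes wrong when the stocks also differ elsewhere. Even a reputable lab's pair can be correct at the target yet be separated by a dozen or more protein-altering mutations, acquired through passage, plaque picking or confused tubes. Had only the target been checked, I would sequence both genomes first. These reports, however, cover the whole genomes of the very tubes assayed, and nothing else differs. I will estimate the delay and its uncertainty and attribute it to the deletion without further sequencing.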